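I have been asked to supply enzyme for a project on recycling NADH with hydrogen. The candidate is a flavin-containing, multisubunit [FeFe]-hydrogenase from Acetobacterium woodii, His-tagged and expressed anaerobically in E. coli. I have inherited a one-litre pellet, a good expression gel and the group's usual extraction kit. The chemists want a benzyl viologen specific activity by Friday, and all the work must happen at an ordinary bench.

The number I give them may depend mostly on how I open the cells. The kit uses detergent, and such treatment can leave a complex almost inactive even though it purifies. I will sonicate instead. Air worries me, but nitrogen-saturated buffers and argon over the pellet, suspension and extract can be enough.

I need 10 mL of 50 mM Tris-HCl (pH 7.5), 150 mM NaCl, 25 mM imidazole, 1 mM DTT and 2 mM FMN, plus lysozyme and DNase I. I must keep the DTT and FMN, since they may account for the benefit. I will pulse at 20% amplitude, 5 seconds on and 5 off, below 10 °C. Three to five minutes of pulses is an untested guess, so I will watch for protein release to plateau.

After clarification and prompt nickel purification, I will compare extract and eluate activities per milligram at 578 nm, under hydrogen and under nitrogen. I should also try buffers with and without fresh dithionite, if the resin allows. This approach is borrowed from a single enzyme, and NAD reduction will need its own assay.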